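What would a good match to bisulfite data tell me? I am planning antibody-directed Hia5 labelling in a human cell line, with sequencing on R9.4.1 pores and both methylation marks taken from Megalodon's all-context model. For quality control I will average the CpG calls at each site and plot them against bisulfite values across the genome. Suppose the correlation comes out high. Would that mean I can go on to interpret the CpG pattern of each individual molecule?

**Best answer:** No. Good genome-wide agreement is what you should expect from that model on such samples, but averaging can conceal wrong calls on individual reads. On amplified DNA that Hia5 has labelled in vitro, the added 6mA disturbs the pore current, and the model's single-read CpG calls drop from excellent to little above chance. Nanopolish and nanoHiMe are only slightly affected.

Even for averages from labelled cells, nanoHiMe matches bisulfite more closely, both overall and in the targeted domains. That gap might come from 6mA, although the programs also differ in algorithm, training and thresholds.

If you want to keep Megalodon, test it on amplicons given M.SssI alone, Hia5 alone, both enzymes or neither, so that you know each molecule's CpG state. Run nanopolish alongside it. Megalodon passes only if it does about as well with the label as without.

The simpler course is to take your CpGs from nanopolish or nanoHiMe. Accept log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated, and discard the rest.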